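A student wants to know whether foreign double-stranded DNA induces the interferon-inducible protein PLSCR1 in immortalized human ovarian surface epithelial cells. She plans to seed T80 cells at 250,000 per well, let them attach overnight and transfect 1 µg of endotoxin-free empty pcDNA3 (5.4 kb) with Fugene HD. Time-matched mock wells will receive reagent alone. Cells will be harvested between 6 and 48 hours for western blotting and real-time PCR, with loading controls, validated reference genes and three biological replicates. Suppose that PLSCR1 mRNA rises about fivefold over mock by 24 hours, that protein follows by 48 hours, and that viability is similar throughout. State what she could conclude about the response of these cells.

The difference between her transfected and mock wells is the delivery of plasmid DNA. Time matching accounts for growth and confluence, the endotoxin-free preparation makes a lipopolysaccharide response unlikely, and similar viability argues against a response to cell death. A fivefold rise in mRNA followed by protein is also a sensible sequence for an induced gene.

I do wonder whether pcDNA3 could be a peculiar stand-in for foreign DNA. For that to overturn the reading, induction would have to depend on something special about its sequence or size. However, the main cytosolic DNA sensors, such as cGAS, bind the sugar-phosphate backbone largely regardless of sequence, and 5.4 kb is far above the length needed for activation. Unmethylated CpG motifs or supercoiling might influence the strength of the response, but these are ordinary features of bacterial DNA. The vector does carry a resistance gene, but its product is an improbable inducer. Another long DNA might give a different fold change, but I would expect the same direction.

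I also consider that Fugene alone is not physically identical to Fugene complexed with DNA, so the mock may not reproduce all the stress of uptake. That difference would have to drive a sustained, fivefold induction of an interferon-inducible gene without affecting viability. This is much less likely than sensing of the delivered DNA, so reagent alone is a suitable control for her question.

She could conclude that transfected foreign double-stranded plasmid DNA induces PLSCR1 in T80 cells, with mRNA rising about fivefold by 24 hours and protein increasing by 48 hours. This is consistent with an innate DNA-sensing response. Which sensor is responsible, whether secreted interferon mediates the effect, and whether primary ovarian cells behave alike are separate questions that her conclusion does not depend on.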